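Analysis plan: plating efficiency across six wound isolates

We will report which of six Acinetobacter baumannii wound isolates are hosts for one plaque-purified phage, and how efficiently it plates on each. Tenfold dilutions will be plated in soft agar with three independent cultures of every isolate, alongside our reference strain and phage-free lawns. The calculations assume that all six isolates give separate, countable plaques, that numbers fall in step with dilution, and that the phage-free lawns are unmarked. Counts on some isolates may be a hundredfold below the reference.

Host status will be assigned directly from the plates. Lawns can mislead in A. baumannii when plaques are missing, because some phages multiply in broth on strains whose lawns stay intact or clear without individual plaques. Such strains need testing in liquid before being called resistant. Here, every isolate yields discrete plaques from a purified stock. A plaque develops through successive rounds of infection, so the plates already demonstrate replication, and no broth passage is scheduled.

For each culture, the titre in plaque-forming units per ml will be the plaque count divided by the product of the plated volume in ml and the dilution, expressed as a fraction. Efficiency of plating will be that titre divided by the reference strain's titre from the same session. We will present all three ratios and their geometric mean for each isolate.

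A ratio of 0.01 will be described as reduced plating efficiency and will leave host status unchanged. All six isolates will be reported as hosts, ranked by their mean ratios.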